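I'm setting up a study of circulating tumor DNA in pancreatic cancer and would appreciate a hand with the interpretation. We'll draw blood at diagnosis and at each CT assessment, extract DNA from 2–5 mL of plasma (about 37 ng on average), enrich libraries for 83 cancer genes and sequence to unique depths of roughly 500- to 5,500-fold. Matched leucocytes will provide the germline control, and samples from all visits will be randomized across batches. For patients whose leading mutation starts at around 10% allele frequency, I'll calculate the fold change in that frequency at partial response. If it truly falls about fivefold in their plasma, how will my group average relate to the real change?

A fivefold fall takes the leading mutation from 10% to 2%. An input of 37 ng holds roughly 11,000 genome copies, including about 220 mutant copies at response. The stated depths would yield about 10–110 mutant reads, well above ordinary sequencing error.

Responders might supply less DNA and therefore give poorer libraries. However, extraction columns, tube walls, cleanup beads and ligation lose mutant and normal fragments nearly alike, reducing precision without much changing their ratio. Capture probes tolerate single mismatches, and any modest allele or fragment size preference largely cancels between visits. Dropout would become important at depths of around one or two hundred, whereas even 500-fold gives about ten mutant reads with roughly 30% sampling error.

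The collection tube has a potentially less neutral effect, because blood left standing in EDTA releases leucocyte DNA that dilutes the mutation. Doubling the apparent fall would require doubling total DNA specifically at response visits. With consistent, prompt separation or stabilising tubes, that is unlikely. Batch randomisation also prevents reagent differences from tracking response.

The group average should therefore closely reflect the real change, at about fivefold, or an 80% reduction in allele frequency. Individual estimates at the lowest depth may range from roughly threefold to tenfold. Averaging log ratios is preferable, since an arithmetic mean of baseline divided by response runs roughly 10% high at that depth. Counting reads at the known mutation also avoids losing low values to a calling threshold.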